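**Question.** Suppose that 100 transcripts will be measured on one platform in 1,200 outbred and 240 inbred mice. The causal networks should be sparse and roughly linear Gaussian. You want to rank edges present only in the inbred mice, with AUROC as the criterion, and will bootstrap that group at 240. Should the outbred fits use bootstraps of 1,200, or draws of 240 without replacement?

**Model answer.** Platform differences could mimic rewiring, but one platform serves both groups.

The second option evens out unequal groups by withholding observations from each fit, which makes real edges harder to detect. This does damage when the edges sought belong to the group being reduced. A search for outbred-only edges would usually lose more in signal than it gained in fairness.

Here, however, the targets belong to the inbred group, which is resampled at its full size. The outbred frequency is merely subtracted, and in this direction matching generally ties or improves AUROC.

Take the draws of 240. Fit a network to each, compute the fraction containing each edge, and rank by the inbred bootstrap frequency minus that fraction.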